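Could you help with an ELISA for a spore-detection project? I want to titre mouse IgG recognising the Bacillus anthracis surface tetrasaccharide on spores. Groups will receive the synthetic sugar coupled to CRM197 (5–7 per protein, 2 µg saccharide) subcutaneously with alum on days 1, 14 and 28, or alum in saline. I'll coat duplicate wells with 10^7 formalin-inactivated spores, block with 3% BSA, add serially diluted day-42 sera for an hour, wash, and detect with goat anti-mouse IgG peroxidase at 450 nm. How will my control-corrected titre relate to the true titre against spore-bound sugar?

The mice will make antibodies to CRM197 and possibly the linker as well as the sugar, and the alum-only sera cannot correct for those. However, your wells contain spores and BSA, with neither carrier nor linker, so those antibodies have essentially nothing to bind. Formalin reacts mainly with protein amino groups and should leave the tetrasaccharide recognisable, since it has no free amine. Nonspecific IgG binding and pre-existing spore reactivity should be similar in both groups and are removed by your correction. Your control-corrected titre should therefore closely reflect the true IgG titre against spore-bound sugar, within ordinary dilution error and at your chosen endpoint cutoff.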